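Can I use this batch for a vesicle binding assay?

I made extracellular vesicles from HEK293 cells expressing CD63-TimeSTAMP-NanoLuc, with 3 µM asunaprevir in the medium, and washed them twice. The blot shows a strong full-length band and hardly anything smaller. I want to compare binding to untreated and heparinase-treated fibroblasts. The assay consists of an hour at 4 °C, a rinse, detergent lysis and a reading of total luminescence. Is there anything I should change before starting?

Your batch is suitable, so go ahead. Producing vesicles in asunaprevir causes trouble when the cargo has to come off its anchor, as Cre must to reach a recipient cell's nucleus. The NS3 linker in such vesicles stays almost wholly uncut even after washing and warming, so people who need soluble cargo should produce them without the drug.

Your readout, however, is total light from a detergent lysate. NanoLuc works while attached to CD63, and nothing in the assay requires its release. The full-length band is exactly what you want from a vesicle label, and you would gain nothing by remaking the batch or changing the linker.

Run a dilution series of the vesicles in your lysis buffer to find the linear range. Add equal particle numbers to replicate wells, and include cell-free wells to measure sticking to plastic and cells without vesicles to measure background. Rinse everything identically, subtract the blanks, and normalize to cell number. Then compare the bound signal between your two treatments as planned.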